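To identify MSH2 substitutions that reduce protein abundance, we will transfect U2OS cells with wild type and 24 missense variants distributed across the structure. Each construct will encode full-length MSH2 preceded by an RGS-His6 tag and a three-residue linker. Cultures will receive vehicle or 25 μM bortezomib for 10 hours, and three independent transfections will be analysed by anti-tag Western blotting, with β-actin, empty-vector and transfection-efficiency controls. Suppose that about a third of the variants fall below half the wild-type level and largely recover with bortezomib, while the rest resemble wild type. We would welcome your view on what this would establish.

This would establish that about eight of the 24 substitutions lower MSH2 abundance in these cells, largely through proteasomal degradation. The transfection and loading controls exclude unequal delivery or loading, and recovery with bortezomib indicates that the proteins are made and then removed. Could the tag be responsible? It is small and identical on every construct, so any general effect is already included in the wild-type reference, and roughly sixteen tagged variants behave normally. It would have to interact selectively with several different substitutions, which is unlikely. The reductions can reasonably be attributed to the mutations, with impaired folding the likely cause, and the design suits its aim.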